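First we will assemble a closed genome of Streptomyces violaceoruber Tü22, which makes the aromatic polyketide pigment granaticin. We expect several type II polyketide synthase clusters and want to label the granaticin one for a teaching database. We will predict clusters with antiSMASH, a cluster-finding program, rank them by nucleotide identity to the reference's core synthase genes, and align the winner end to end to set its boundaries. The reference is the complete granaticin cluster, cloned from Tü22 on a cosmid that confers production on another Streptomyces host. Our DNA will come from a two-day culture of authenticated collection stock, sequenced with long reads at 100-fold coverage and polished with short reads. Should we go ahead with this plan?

Several type II synthase clusters could resemble one another, so could the wrong one win? Related ketosynthase genes often share roughly 70 to 85% of their nucleotides. Across about 3 kb of core genes, that means 450 to 900 differences. The reference comes from Tü22 itself, so the true locus should differ at only a handful of positions, even allowing for errors in the reference. That gap is far too wide for the ranking to be ambiguous.

Can the assembly support the comparison? A Streptomyces chromosome is around 8 Mb and over 70% GC, so 100-fold coverage means about 800 Mb of reads. Even a fivefold local dip leaves twenty reads, and a pessimistic polished error rate of one in ten thousand gives four errors across a 40 kb cluster. The linear chromosome's terminal repeats could complicate closure, but they would hardly disguise a match of that length.

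What if the culture has lost the cluster? Streptomyces can delete large stretches of its chromosome arms, but two days from authenticated stock allows only a few tens of generations at most. A deletion carried by even 1% of cells would remove about one read in a hundred. Whether pigment is being made by then has no bearing on the DNA.

Then there are the boundaries. Would I be labelling too much or too little? The regions antiSMASH draws can overshoot by many kilobases, but here the edges come from aligning the complete reference. That DNA confers production on another host, which ties the label to function. A cosmid holds only about 40 kb, so any flanking genes carried along would be a small matter for a teaching annotation, and the end-to-end alignment would reveal a missing or rearranged segment.

I see nothing here large enough to threaten the assignment, and I am very confident it will identify the right cluster. The plan should proceed as written.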